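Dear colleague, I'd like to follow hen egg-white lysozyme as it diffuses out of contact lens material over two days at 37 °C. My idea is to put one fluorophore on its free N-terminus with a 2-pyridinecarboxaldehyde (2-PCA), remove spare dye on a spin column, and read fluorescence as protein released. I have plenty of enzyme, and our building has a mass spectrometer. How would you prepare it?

Your signal will come from every dye present, whether it sits alone on a protein, shares one, or has fallen off. A spin column cannot tell you which to expect.

On the cytochrome CjX183-D, 2-PCAs add extra labels that withstand dialysis. RNase A sheds its extras during dialysis, but also loses over half its label in two days at 37 °C. I can't predict lysozyme from either, and similar behavior would give you mixed conjugates or free dye posing as protein. Test one aliquot first.

1. Incubate 50 µM lysozyme with 100 equivalents of reagent for 23 hours at pH 7.5 and 37 °C.
2. Count labels by intact mass spectrometry, including species 18 Da heavier than the dehydrated product.
3. Dialyze for 24 hours at 4 °C and recount. Judge selectivity from this spectrum.
4. Dialyze for two more days at 37 °C and count again.

If extras outlast step 3, or too little label outlasts step 4, put other 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde through the same test, since all can overlabel. Otherwise, label your batch and load the lenses.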